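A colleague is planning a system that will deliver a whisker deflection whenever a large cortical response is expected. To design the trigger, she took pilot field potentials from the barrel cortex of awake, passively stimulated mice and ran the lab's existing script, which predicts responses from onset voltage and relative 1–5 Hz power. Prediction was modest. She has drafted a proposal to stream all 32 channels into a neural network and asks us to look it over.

Evoked responses vary partly because each deflection meets a different cortical state, and in waking mice those states differ at frequencies far above 5 Hz. Her script uses a band inherited from anesthesia, so it may be missing a third of what two simple features could predict. A network fed that ratio cannot recover the loss, and additional channels usually contribute little.

She should first reanalyze one layer 4 channel per recording, saving 30% of trials for evaluation. From two prestimulus seconds, she should compute band power over 1–50 Hz power, with several starting frequencies from 1 Hz and ending frequencies from 5 to at least 40 Hz. Each ratio goes into her predictor with onset voltage, and five-fold cross-validation on the training portion picks the winner.

That band belongs in the trigger if it outperforms the original on the saved trials by more than two resampling standard errors and fails on shuffled trials. All filtering must be causal, as it will be online. If the mice later perform a task, she should tune again.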